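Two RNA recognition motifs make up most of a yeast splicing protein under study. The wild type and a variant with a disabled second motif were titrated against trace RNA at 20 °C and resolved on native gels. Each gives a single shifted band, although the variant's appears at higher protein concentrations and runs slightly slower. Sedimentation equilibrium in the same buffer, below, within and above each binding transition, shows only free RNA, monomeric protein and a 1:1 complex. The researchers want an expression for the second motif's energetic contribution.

A hasty reading would call the slower band a multimer and discard a valid affinity comparison. That suspicion belongs to cases where disabling a domain of a self-associating protein makes its complex grow with concentration, mixing assembly into the apparent Kd. Here sedimentation equilibrium, which measures mass independently of shape, shows 1:1 binding across both transitions. The mobility difference can be attributed to charge or shape, and the standard derivation applies.

1. Each lane samples the equilibrium P + L ⇌ PL, where P is protein and L is RNA. Mass action gives Kd = [P][L]/[PL].

2. The shifted band reports PL and the free band reports L. After subtracting background, divide the shifted signal by the sum of both signals to obtain y = [PL]/([L] + [PL]).

3. Substituting [PL] = [P][L]/Kd gives y = [P]/(Kd + [P]). With RNA far below Kd, binding consumes very little protein, so the added concentration can be used for [P].

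4. Fit this expression to each titration, allowing a plateau below one if some probe cannot bind. Use independent repeats to estimate the uncertainty in each constant.

5. Each constant corresponds to a standard free energy, ΔG° = RT ln(Kd/1 M). Both describe one free monomer joining one RNA, so their difference contains no term for protein assembly. Subtracting yields ΔΔG = RT ln[Kd(variant)/Kd(wild type)].

6. At 20 °C, RT equals 2.44 kJ/mol. Multiply this by the natural logarithm of the fitted ratio. Every factor of ten then represents about 5.6 kJ/mol of lost binding energy.

The researchers should report that value, with its uncertainty, as the contribution of the second-motif contacts removed by the mutation under these conditions. Their existing mass measurements justify the model, and the slower band calls for no additional sizing.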